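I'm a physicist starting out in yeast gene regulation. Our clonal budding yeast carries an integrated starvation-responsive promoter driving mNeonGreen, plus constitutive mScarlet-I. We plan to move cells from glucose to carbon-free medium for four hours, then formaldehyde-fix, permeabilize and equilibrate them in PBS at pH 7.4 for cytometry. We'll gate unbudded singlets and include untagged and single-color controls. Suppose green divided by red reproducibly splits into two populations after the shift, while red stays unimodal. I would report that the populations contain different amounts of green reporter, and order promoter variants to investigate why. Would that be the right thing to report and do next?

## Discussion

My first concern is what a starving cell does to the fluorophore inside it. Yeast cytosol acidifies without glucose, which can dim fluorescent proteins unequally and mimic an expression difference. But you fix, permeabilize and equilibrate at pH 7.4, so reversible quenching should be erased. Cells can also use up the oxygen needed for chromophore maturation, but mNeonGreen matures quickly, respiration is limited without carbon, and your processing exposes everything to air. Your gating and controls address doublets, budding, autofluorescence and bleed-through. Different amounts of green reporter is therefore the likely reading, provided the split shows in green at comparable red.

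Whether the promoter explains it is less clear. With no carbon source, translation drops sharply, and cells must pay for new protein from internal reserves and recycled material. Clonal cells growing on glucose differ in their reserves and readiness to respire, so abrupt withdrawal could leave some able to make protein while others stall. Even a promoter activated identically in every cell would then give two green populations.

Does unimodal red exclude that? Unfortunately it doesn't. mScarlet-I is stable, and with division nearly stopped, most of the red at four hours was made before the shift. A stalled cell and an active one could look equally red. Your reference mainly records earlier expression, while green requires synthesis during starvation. Would that make your proposed statement wrong? No. A cell that stalled and made less mNeonGreen really does contain less reporter, and you aren't yet claiming a cause. Promoter variants are a reasonable way to start looking for one. If they change the fraction of bright cells, that points toward regulation at the promoter, whereas an unchanged dim fraction would suggest something affecting the whole cell.

What would undermine the statement is equal amounts of protein giving unequal light. In live starved yeast that could happen, with more acidic cells losing green while keeping red. Your cells, however, are measured with their membranes permeabilized, all in the same PBS at pH 7.4. They cannot maintain different internal pH values, so their acidity before fixation is no longer dimming the green.

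If the split reproduces as you describe, I would report that the two populations contain different amounts of green reporter and order the promoter variants, keeping the gating and controls you already planned.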